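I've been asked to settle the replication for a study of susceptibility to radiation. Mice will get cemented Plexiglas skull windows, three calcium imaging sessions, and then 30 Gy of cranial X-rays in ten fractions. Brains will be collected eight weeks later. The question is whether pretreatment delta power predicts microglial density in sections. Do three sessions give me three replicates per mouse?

The beam will hit part of my optical path, and a treatment that alters signal collection can fake a biological change. The calcium chelator BAPTA-AM does this by keeping the marker galectin-8 off membranes that remain damaged. Here, X-rays may well degrade the windows and make later activity look weak.

But that error needs a recording taken after exposure. All my images precede the first fraction, and my outcome comes from sections, so window clarity afterwards enters neither variable.

I'll keep the schedule. The three sessions are repeat measurements, which I'll average into one predictor per animal. I'll size the study by mice and regress microglial density on that average.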